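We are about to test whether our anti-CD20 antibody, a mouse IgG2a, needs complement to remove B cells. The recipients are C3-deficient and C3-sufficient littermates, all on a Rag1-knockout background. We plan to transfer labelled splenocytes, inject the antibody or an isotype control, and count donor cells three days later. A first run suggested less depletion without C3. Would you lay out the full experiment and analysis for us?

Compare each treated group with isotype controls of its own genotype, using the four groups you propose. That keeps any difference in engraftment from being read as a difference in killing.

Such comparisons can mislead when the agent first forms complexes with host IgG, because the strains may supply different amounts or subclasses. Both then need a common IgG supplement. Your Rag1-knockout recipients make no antibody, however, and your reagent binds CD20 directly. The antibody doing the work comes from the same vial in every mouse, so go ahead without supplementation.

1. Randomise age- and sex-matched littermates of each genotype to anti-CD20 or isotype control. Choose group sizes from the variability in your first run and the smallest gap you care about.
2. Label one pool of donor splenocytes and give every recipient the same number. The donor T cells provide a non-target reference.
3. Inject one lot of antibody at the same dose, by the same route and at the same interval after transfer. Match the isotype dose.
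4. Harvest all groups at three days. With genotype and treatment concealed, count live donor B and T cells using counting beads. Identify B cells by CD19, since the treatment can block CD20 staining.
5. Calculate each treated mouse's depletion as 1 − (B-cell recovery / mean isotype-control recovery in that genotype). Check that T cells were spared.
6. Report the genotype difference with a confidence interval that includes variation among controls.

Clearly lower depletion in the C3-deficient mice supports a contribution from complement, while any depletion that remains points to additional routes, such as Fc receptor-mediated uptake. Similar depletion with a narrow interval means that C3 is not required under these conditions. A saturating dose can conceal a partial contribution, so repeat with less antibody if that distinction matters to you.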